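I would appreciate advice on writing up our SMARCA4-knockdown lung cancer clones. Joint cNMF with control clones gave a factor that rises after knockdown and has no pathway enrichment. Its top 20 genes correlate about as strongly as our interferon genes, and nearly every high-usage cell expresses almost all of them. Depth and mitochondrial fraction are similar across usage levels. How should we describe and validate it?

An unannotated factor sometimes represents transcriptional variability. That happens when cells switch on different subsets of genes and the factorization bundles them together, leaving weak coexpression and high-usage cells with little in common. Your cells express the same genes together, as tightly as a known program. That explanation does not apply, and you can proceed with ordinary annotation without building a shuffled null for dispersion.

Describe it as a coherent, knockdown-associated expression program, and give it a neutral name based on two or three leading genes. Pathway databases are incomplete, so an empty enrichment result does not count against it. Read up on the individual genes, look for shared transcription factor motifs, and check whether they cluster in one genomic region, which could indicate a copy number change.

Compare usage between arms with clones as the replicates, and confirm that the factor persists at neighboring ranks. Then repeat with an independent knockdown reagent, score the same gene signature, and verify by multiplexed RNA FISH that several leading transcripts appear in the same cells.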